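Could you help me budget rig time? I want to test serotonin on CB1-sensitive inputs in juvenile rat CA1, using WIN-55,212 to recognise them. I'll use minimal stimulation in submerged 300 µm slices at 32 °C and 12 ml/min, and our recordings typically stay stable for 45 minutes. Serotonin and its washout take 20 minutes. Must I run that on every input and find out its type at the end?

Recording lifetime would be most people's concern, but 45 stable minutes leaves ample room around a 20-minute test.

Your schedule really depends on whether a lipophilic identifying drug can precede the measurement. Compounds of this kind get a reputation for irreversibility from long applications, during which they probably load the tissue. Identification can often stop well short of a full response, so that reputation needn't dictate the order.

If you assume the usual 10 minutes or more of WIN, it does have to go last, or serotonin will be tested on a still-suppressed input. You would then spend 20 minutes on every unwanted input and book more days than you need.

With your perfusion, a brief WIN pulse can reverse without an antagonist, so screen first. Allow 5 minutes for baseline, 2 minutes for 1 µM WIN, and about 5 minutes for plain washout. Sensitive inputs dip by around 40%, though they vary widely, so compare averaged sweeps, including failures, with equally long stretches of baseline. Go on only after stable recovery. That makes about 12 minutes for a rejected input and 32 for a complete experiment. Use a fresh slice for each screen, since recovery from repeated pulses is unverified. The evidence for single pulses is also slim, so leave spare slots for longer washes and discarded cells.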